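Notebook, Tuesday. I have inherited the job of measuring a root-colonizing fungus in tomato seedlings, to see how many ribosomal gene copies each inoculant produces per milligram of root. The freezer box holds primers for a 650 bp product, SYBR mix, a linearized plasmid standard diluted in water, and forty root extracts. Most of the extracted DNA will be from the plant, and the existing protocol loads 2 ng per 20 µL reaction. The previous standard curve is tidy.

A quick readout could credit these roots with several times more fungus than they contain. My sample wells hold 0.1 ng/µL of DNA, whereas my standards hold next to none. Long products can amplify sluggishly in such empty wells, so the standards would cross the threshold late and the roots would look rich by comparison. A tidy line would not warn me.

I therefore need background DNA everywhere. I will check pUC19 against the primers, then include it at 0.05 ng/µL in one master mix serving roots, standards and blanks. I should stay at or below 0.1 ng/µL, since more can distort baselines.

To see whether it works, I need efficiencies from individual wells. I will export unsubtracted fluorescence, correct baselines in LinRegPCR, and regress log10 signal on cycle for four to six exponential cycles. Then 100 × (10^slope − 1) should give 70–110%, with roots matching standards.

This rests on one group's microbial and soil work, so I will try my mix with and without pUC19 before committing the extracts.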